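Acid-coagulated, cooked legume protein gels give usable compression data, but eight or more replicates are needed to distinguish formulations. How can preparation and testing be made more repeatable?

I would start by casting the gels directly in identical moulds and acidifying with glucono-delta-lactone (GDL). Most scatter usually comes from uneven coagulation, trapped air and specimen shape, rather than the instrument. In order of likely benefit:

- Control the acidification. Liquid acid creates local clumps, whereas GDL dissolves before it acts. Start near 1% by weight and adjust for each formulation to reach the same final pH within 0.05 units. If you need pressed curd, fix the acid addition rate, temperature, stirring, pressing load and time, and check moisture.
- Standardise the dispersion. Use one powder lot, weigh on a protein basis, hydrate overnight in the fridge, and remove bubbles by vacuum or gentle centrifugation before adding GDL. Gently remix any sediment and fold in the GDL. The order matters because acid can turn a concentrated dispersion into a weak gel that holds air through a brief spin, and cooking merges those bubbles into voids.
- Cook identically. Use sealed moulds in a circulating bath, for example for 30 minutes at 90 °C, with a probe in a spare sample. Cool them all alike and chill overnight.
- Make the ends parallel. Lightly oiled syringes with the tips cut off make excellent moulds of about 20 mm diameter. Push the gel out, discard both ends and cut 20 mm lengths with a wire in a guide.
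- Fix the test conditions. Equilibrate covered specimens to 20 °C and compress at 1 mm/s between oiled plates wider than the squashed gel, using a suitably small load cell.

Report stress from measured dimensions. Stress at a fixed strain below fracture, perhaps 20%, is often more repeatable than fracture stress, which depends on the worst flaw.

To locate the remaining scatter, make one formulation on three days and test five specimens each time. Variation within a batch points to bubbles, cutting or testing, while variation between days points to pH, solids or heating. A coefficient of variation of 5 to 10% is a reasonable target. Photograph a cut face of each formulation too, to check that degassing worked. One that always traps air may test consistently soft without having a weaker network, which extra replicates won't correct.

For comparisons, use three independent batches of about four specimens, treating the batch as the replicate. If the gels remain too crumbly to cut cleanly, switch to penetration testing in their cups.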